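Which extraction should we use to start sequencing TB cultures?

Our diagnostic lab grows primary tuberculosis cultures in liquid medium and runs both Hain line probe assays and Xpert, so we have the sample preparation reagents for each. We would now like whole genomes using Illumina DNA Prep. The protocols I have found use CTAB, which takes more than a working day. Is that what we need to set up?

Alkali-lysed DNA can still make good tagmentation libraries, despite the expectation that denaturation prevents it. Try your GenoLyse kit on heat-inactivated, washed, DNase-treated cells, heating for ten minutes at 95°C. Precipitate the cleared lysate with sodium acetate and ethanol, then clean with an equal volume of AMPure XP beads. Results can match CTAB.

Compatibility is reagent-specific, so avoid Xpert buffer, which can fail despite high yields. Screen with a roughly 600 bp mycobacterial PCR, then judge libraries, mapping and depth. Evidence is limited, so pilot individual cultures first, including low-yield ones.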